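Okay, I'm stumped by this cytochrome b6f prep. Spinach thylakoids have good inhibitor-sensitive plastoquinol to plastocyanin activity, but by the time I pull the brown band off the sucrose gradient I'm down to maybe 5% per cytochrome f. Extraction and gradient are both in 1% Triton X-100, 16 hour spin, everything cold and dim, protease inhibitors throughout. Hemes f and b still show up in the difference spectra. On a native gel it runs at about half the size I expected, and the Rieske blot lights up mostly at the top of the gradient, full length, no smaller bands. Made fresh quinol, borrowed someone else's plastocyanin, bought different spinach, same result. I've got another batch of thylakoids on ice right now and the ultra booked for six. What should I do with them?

Change the detergent before tonight's spin. Triton is almost certainly splitting the dimer and stripping off the Rieske protein, which explains the half-size complex, the intact Rieske at the top and the lost activity.

- Wash the thylakoids with 2 M NaBr to remove peripheral proteins, rinse, and resuspend in 30 mM Tricine pH 8.
- Extract at 1.5 mg chlorophyll per mL with 30 mM octyl glucoside and 0.5% cholate for 30 minutes on ice. Clear at about 200,000 g for 45 minutes.
- If time allows, fractionate with ammonium sulfate. The complex usually precipitates around 45 to 55% saturation, but keep every cut.
- Run your usual gradient with 30 mM octyl glucoside, 0.5% cholate and 0.1% soybean lecithin, since lipid protects against Rieske loss. About 0.05% DDM with 0.1 mg/mL lipid is a good alternative.

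Tomorrow, collect the band promptly and look for Rieske comigrating with cytochrome f, a dimer on the native gel and recovered activity. Keep Triton out of the assay too. If Rieske still trails, use less detergent and a shorter spin.

If you can't borrow suitable detergent by six, snap freeze the thylakoids in buffer with 20% glycerol, store at minus 80°C and rebook.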